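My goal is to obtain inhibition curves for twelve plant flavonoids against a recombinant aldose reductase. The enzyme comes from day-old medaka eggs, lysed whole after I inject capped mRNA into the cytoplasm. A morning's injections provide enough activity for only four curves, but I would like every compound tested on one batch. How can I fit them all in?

Switch to yolk injection of an ef1αA-driven Ds plasmid, delivering 2–4 nL at 10 ng/µL with 100 ng/µL Ac transposase mRNA. Whole-egg extracts capture enzyme made outside the embryo, and this pairing gives roughly 3.5 times the plasmid's cytoplasmic activity. Both changes matter: mRNA, β-actin plasmid and ef1αA plasmid perform similarly in cytoplasm, and only ef1αA benefits much from yolk. Despite somewhat lower survival, your one-day batch should roughly triple, potentially covering twelve curves. That estimate has limited backing, so compare a small batch with your current preparation first.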